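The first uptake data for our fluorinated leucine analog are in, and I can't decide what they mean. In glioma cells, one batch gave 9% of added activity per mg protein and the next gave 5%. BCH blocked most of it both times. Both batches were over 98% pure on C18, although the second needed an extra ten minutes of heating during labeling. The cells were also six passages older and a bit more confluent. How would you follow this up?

My first bet is the cells, since confluence can change system L uptake per mg protein. However, extra heating could have caused racemization, which C18 misses, and BCH can block uptake of both enantiomers.

1. Test one fresh batch on early and late passages, each at both densities, in triplicate with BCH controls. Include tritiated leucine if available. If both tracers fall together, standardize passage and seeding.
2. Run chiral radio-HPLC after normal and extended heating. If ee drops a little, shorten the heating or reduce the base. For a large loss with an N-Boc ester precursor, try an N-trityl tert-butyl ester, which resists racemization and is likely to help more than a milder eluent.
3. If neither explains it, compare the UV traces for unlabeled amino acid that could compete, and improve the separation.

Keep washes, amino acid free preincubation and a short uptake time identical, and include FET as a reference if tritium isn't practical. Both batches already support system L transport.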